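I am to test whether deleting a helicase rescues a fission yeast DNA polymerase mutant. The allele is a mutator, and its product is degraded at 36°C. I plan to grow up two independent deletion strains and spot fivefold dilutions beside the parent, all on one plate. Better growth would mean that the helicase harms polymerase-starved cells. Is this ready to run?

Uneven incubator temperature is the obvious worry, but the strains share a plate. What bothers me is all the growth beforehand under a handicap, which lets rare escapees replace the intended cells. In budding yeast, editing plasmids with a repeated promoter give large, poorly edited colonies, probably because those cells have discarded the costly machinery.

My burden is polymerase shortage, and the allele supplies mutations that might relieve it. I could end up crediting the helicase deletion for their work.

So it isn't ready. Apparent rescue can accompany regained protein in budding yeast ligase mutants, even in two independent isolates, and I should suspect that here. I'll find how long the parent takes to lose its polymerase at 36°C, then blot wild type, parent and both spotted isolates at that time, with a loading control. If polymerase is restored, I'll report that and withhold the helicase claim.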